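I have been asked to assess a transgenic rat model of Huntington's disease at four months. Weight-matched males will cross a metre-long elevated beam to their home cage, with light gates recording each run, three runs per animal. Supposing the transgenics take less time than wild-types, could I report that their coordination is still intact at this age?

Body size is the objection I would expect first, but the groups are matched for weight. What bothers me more is that one number stands for skill when temperament and habit also feed it. A group well supplied with those other traits will be credited with ability it may lack. Protein interaction predictors can climb a league table this way, by picking proteins that bind themselves, which are easy guesses, while finding hardly any new partners.

My rats' easy route to a good score would be bolting for home, and I might then certify impaired animals as healthy. BACHD mice from 2 to 12 months, and young N171-82Q mice, can finish timed motor tests ahead of controls despite rotarod deficits, perhaps through poor braking or urgency to leave a height. Findings vary between laboratories, and for rats this is only a suspicion.

So a quicker crossing alone would not establish intact coordination. I will pilot this line at this age, test in both directions, count slips from video and compare with rotarod performance. If the quicker rats also slip more, I will report faster, less accurate crossing.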